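A metabolite estimate that comes free with a scan optimised for something else need not rank people as a dedicated measurement does. This happens with brain glutamate plus glutamine (Glx) from HERMES, a magnetic resonance spectroscopy method that targets GABA and glutathione. In adolescents and young adults, neither its sum spectrum nor its GABA difference spectrum reliably ranks people as the conventional method, short-echo-time PRESS, does.

It is tempting to treat the mismatch as a calibration problem. Scaled to creatine, the sum reads lower than PRESS and the difference reads higher. But rescaling leaves everyone in the same order, so it cannot repair a disagreement about who has more Glx. Correcting for tissue composition does not reliably restore agreement either. A correlation between HERMES Glx and symptoms therefore cannot be assumed to hold for PRESS Glx.

Choosing the spectrum that looks cleaner does not solve this. The sum seems safer because it avoids subtraction, yet both spectra use all the acquired data, and sum Glx correlates with spectral linewidth. The sum also has the higher between-person coefficient of variation (standard deviation divided by mean), at least partly because its mean is lower. However, the difference spectrum does not agree consistently better with PRESS.

One possible reason for the poor agreement is that the two echo times capture different mixtures of glutamate, glutamine and overlapping signals. Alternatively, true differences between people may be small relative to the error in all three measures. PRESS usually has the lowest coefficient of variation, but whether it is more accurate isn't established.

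This pattern holds in the anterior cingulate and thalamus on Siemens 3 T scanners with Osprey fitting, using echo times of 80 ms for HERMES and 35 ms for PRESS. It isn't established for older adults or other regions, vendors or software. The sum can track PRESS in the thalamus of sleeping preschoolers, although that evidence is thin and the values remain offset.

Results differ between labs, so check your own setup. In participants scanned with both methods in the same voxel, calculate the Spearman rank correlation of each HERMES estimate with PRESS, with confidence intervals. A convincingly strong correlation supports substituting HERMES for ranking people, though not for absolute values.

If you need only GABA and glutathione, this problem does not arise. If you need Glx but have only HERMES, treat it as exploratory and do not pool it with PRESS values. By default, when Glx matters, acquire short-echo-time PRESS in the same voxel as your primary measure, which keeps it comparable with conventional results. With 64 averages repeated every 2 seconds, this adds about two minutes per voxel, plus setup and a water reference.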